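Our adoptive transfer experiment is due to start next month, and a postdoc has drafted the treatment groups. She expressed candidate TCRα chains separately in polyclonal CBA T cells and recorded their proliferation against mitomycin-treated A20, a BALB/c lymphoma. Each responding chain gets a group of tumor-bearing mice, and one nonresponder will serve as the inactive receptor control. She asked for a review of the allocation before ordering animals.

The allocation depends on knowing which chains kill, and these plates cannot establish that. Cytotoxicity can occur without measurable proliferation, so perhaps half of the effective chains could be sitting among her nonresponders. Her inactive control might be one of them, which would make a real treatment benefit look smaller.

Before ordering, she should test all chains against A20 and mitomycin-treated BALB/c splenocytes side by side, using a CBA tumor and CBA splenocytes as the respective backgrounds. A chain qualifies if, in either assay, it significantly exceeds its own backgrounds and both untransduced and vector-only cells.

Next she should culture qualifying cells with untreated fluorescent A20 at 2:1 for 24 hours and measure the fraction of targets stained by propidium iodide. Treatment groups go to chains that kill significantly above controls and leave the syngeneic tumor unharmed. A splenocyte response alone is insufficient, since A20 may lack the antigen.

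Support for the size of the loss is slim, and a costimulatory lymphoma may hide fewer killers. Assaying several double negatives for killing, including her intended control, will check what remains hidden.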